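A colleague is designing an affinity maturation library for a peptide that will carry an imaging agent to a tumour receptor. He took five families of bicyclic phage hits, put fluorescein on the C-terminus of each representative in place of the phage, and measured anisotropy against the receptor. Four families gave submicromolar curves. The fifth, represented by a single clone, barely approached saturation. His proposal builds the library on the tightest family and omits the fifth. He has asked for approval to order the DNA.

**Review.** Hold the order until the parents have been ranked without dye. The library commits months of work to one family, and the present data show only which C-terminal conjugate binds best.

Putting fluorescein where the phage was seems conservative, but a dye and linker might clash with the receptor or alter the peptide's shape in ways the fusion did not. Multivalent display could also have concealed an attachment penalty. The error can reach a hundredfold or more, so the omitted clone could be the best parent, and it has no relatives to reveal that. Evidence on how often this happens is scant, and neither end is known to be generally safer.

I recommend the following work.

1. Make all five representatives unlabelled. If affordable, also make N-terminal conjugates with matching short spacers.
2. Titrate receptor into roughly 1 nM of each conjugate. Fit anisotropy using the bound fraction f = [S − √(S² − 4RL)]/(2L), where R and L are total receptor and conjugate, and S = R + L + Kd. Suspect the label wherever the two ends disagree far beyond replicate scatter.
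3. Measure the unlabelled peptides by surface plasmon resonance (SPR) or tracer displacement. For displacement, bind 50–80% of the tracer and fit the full competitive equilibrium using its own Kd. The usual IC50 shortcut neglects depletion. A peptide that cannot displace another family's tracer may bind elsewhere.
4. Resolve values crowded near the receptor concentration by SPR.
5. Choose the parent by unlabelled affinity. If the fifth clone is still weak, omit it, since avidity can carry poor binders through selection.
6. Screen the matured peptides with a tracer whose Kd is within a few-fold of its unlabelled counterpart's.

Finally, measure affinity again once the imaging agent is attached, because that creates another new conjugate.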